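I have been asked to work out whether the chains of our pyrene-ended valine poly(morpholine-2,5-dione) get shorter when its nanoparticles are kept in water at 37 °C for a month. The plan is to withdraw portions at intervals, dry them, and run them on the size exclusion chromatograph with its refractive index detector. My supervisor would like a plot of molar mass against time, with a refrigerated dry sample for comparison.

The pyrene end makes me pause. When degradation of these particles is followed through the I_III/I_I fluorescence ratio, the value rises from about 0.6 where one would expect a fall. With proteinase K it also peaks while a good deal of scattering remains. In that kind of assay I would need a hydrolysed control to settle the direction, and I would rank samples by their peak times.

But I am measuring elution with a refractive index detector. The column separates chains by their size in solution, and the detector responds to how much material comes off. Emission bands enter nowhere, so a shift to later elution has its ordinary meaning of shorter chains.

My steps are therefore the routine ones.

1. I will run the starting polymer several times to learn how repeatable its molar mass is, and calibrate the column with narrow standards.

2. I will set up three separate vials per time point, so that I can tell real change from handling variation.

3. At zero, one, two, three and four weeks, I will freeze-dry whole samples. Keeping only a pellet would discard the soluble fragments.

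4. I will dissolve the polymer in the eluent, filter it, and inject similar concentrations each time. A blank containing any stabilizer will show me which peaks do not belong to my polymer.

5. I will apply the same baseline and integration rules throughout, recording the number-average and weight-average molar masses and the dispersity. I will describe the values as relative to the standards.

6. I will inject the refrigerated sample in every session to catch instrument drift.

Nothing about the label calls for an extra experiment. I will plot molar mass against time and conclude that the chains are shortening if it falls by more than the replicate scatter while the reference stays put.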